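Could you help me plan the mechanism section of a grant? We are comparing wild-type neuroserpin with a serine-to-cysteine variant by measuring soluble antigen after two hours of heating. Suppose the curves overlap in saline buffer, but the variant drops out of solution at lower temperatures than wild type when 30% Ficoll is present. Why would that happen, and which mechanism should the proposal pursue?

Stability depends on the medium, so buffer can hide a difference, as it does for yeast-expressed Arg378Cys C1-inhibitor. The reason is unsettled. Crowding may favour association, or Ficoll or its trace oxidants may promote cross-linking through the added cysteine.

Confirm your gap by native PAGE, check for cross-links on a non-reducing gel, and repeat with dextran and sucrose. A gap in dextran but not sucrose supports crowding, while one unique to Ficoll or shared with sucrose suggests a solute effect. Keep both media, and propose cause and cellular relevance as open questions.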